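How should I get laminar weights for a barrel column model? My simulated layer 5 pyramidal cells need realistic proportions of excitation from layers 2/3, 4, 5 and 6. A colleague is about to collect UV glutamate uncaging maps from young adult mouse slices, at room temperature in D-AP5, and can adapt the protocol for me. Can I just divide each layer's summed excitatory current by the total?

Best answer: Ask for two maps per cell before you divide anything. The flash also drives parvalbumin (PV) interneurons, and standard maps lack roughly a third of the layer 2/3 and 4 input detected when those cells are silenced. The loss differs between layers, so normalizing won't cancel it.

Your colleague should inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead and verify expression across the grid. Each cell is then mapped with and without full-field 593 nm light, starting 7 ms before the flash and ending 60 ms after, bright enough to stop labeled PV cells from spiking. A workable measure is the sum of excitatory currents starting at 3–25 ms, less spontaneous activity, recorded near chloride reversal.

Don't treat the silenced weights as ground truth. Their extra signal might include more spikes per presynaptic cell or a broader excitation area, and they aren't proven to match the wiring better. Compute layer fractions from each map, run your model with both sets, and report which predictions hold under both.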